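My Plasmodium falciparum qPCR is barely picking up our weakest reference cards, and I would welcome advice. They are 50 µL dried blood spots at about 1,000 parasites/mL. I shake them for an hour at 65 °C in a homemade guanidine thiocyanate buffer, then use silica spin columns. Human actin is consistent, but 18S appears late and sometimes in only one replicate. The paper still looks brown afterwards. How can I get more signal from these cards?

The usual first move is to leave the paper lysing until morning. Resist it, because that can abolish detection of sparse parasite DNA even while actin gets better. Stay at one hour and purify without a pause.

Check your buffer instead. It should contain 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Too little alcohol can cost several parasite cycles with hardly any change in actin, and guanidine hydrochloride is no substitute. If you only need detection, add reverse transcription. The eluate contains RNA too, which should bring 18S forward by roughly six cycles.

Try each adjustment beside your present procedure on three or more weak cards, with duplicate wells, and choose by parasite Ct. For extraction changes, estimate the gain as 2^(old Ct − new Ct), assuming efficient PCR. That check matters because this guidance rests on one laboratory's work. Afterwards, extract a weak card and a blank with every set, and distrust negatives whenever that card fails.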